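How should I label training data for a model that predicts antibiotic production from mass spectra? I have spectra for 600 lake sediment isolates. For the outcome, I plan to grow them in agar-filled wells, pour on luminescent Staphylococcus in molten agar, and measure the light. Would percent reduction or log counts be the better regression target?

Use yes-or-no labels, and change the pouring step before collecting any. Reporter cells embedded in agar can die above a producer while a ring at the wall stays lit, probably because hydrophobic compounds spread poorly through the gel. Your instrument totals the well, so the model would learn that those compounds are inactive. Taking logarithms cannot repair that.

Suspend the reporter in nutrient broth at 5 × 10^5 CFU/mL and pipette 100 µL onto each seven-day culture, in triplicate. Keep the plates humid at 30°C and measure at 24 hours, then at 48 to catch slower producers.

Compute a cutoff from wells without reporter, using their mean plus four standard deviations. Only isolates at or below it earn a provisional positive label. Percent reduction is a poor target because nonproducers push the light in either direction, and this assay cannot rank potency.

The supporting evidence is narrow, so try known nonproducers and a hydrophobic-antibiotic producer first, and image a plate for rings. Verify positives with another assay before training. Your negative class will still contain weak producers.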